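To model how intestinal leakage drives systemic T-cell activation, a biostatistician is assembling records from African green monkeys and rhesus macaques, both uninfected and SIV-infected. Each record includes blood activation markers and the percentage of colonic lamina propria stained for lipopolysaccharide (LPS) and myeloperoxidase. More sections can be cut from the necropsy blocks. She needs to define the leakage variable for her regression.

At steady state, tissue LPS roughly equals entry rate × residence time. Myeloperoxidase reflects resident plus recruited cells. Retention and resident populations may differ between species, so equal staining need not imply equal leakage. Indeed, healthy green monkeys outstain healthy rhesus and match some chronically infected ones, despite continuous epithelium and almost no peripheral node LPS.

Therefore, remove the species offset by calculating change = animal's value − its species' uninfected mean. Since change alone cannot prove a breach, anchor the leakage variable to percent damaged epithelial length on claudin-3 staining and to LPS in distant nodes.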